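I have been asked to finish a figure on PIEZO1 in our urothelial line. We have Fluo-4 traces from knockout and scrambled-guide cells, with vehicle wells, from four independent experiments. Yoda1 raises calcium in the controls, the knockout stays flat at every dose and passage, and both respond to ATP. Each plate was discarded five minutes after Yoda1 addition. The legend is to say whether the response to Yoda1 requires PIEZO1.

Ordinarily I would read a flat knockout trace as dependence, which goes wrong when stretched to cover days of exposure. Slow Yoda1 effects often vanish too, but some may partly persist. Labs differ, so anyone claiming one should check that endpoint in their own knockout, and use validated null clones before calling a remainder off-target.

These plates, though, were gone after five minutes. The calcium rise is my entire claim, and we measured it directly in both genotypes. I will plot the peaks as usual and write that this rise requires PIEZO1.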